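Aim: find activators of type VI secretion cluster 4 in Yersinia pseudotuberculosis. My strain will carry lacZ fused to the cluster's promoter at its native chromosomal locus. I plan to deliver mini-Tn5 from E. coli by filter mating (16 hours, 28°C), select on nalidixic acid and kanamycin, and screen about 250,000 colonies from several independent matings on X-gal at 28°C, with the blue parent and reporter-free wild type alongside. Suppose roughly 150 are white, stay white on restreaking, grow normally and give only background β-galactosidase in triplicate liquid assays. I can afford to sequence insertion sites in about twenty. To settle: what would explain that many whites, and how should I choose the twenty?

Most of the whites are probably insertions in lacZ itself, so I should exclude those by PCR before choosing any for sequencing.

The reporter is about 3 kb in a genome of about 4.7 Mb. With roughly random insertion, 250,000 × 3/4,700 gives around 160 hits, enough to explain the entire collection. These would stay white, grow normally and give background activity, so none of my checks distinguishes them from activator mutants. Twenty picked blindly could nearly all be reporter knockouts.

I will run PCR across the promoter and lacZ in all 150, using overlapping amplicons and the parent as a control, and set aside clones with an enlarged or missing product. The twenty should come from those with an intact fusion, spread across matings to limit siblings. If few remain, I will add pale blue colonies, since losing an activator may only reduce expression.

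Independent hits in the same gene will be the strongest leads, to be confirmed by clean deletion in the parent reporter strain and complementation.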